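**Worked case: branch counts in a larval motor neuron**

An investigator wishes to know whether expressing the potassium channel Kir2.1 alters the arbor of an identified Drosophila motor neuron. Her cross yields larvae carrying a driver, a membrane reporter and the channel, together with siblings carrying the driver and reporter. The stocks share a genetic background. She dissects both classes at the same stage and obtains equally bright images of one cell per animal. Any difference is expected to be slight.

When a slight difference is expected, first consider whether the control could share part of the treatment's effect. This concern arises in tetanus toxin experiments that use the inactivated construct IMPTNT-V as their sole reference. There is some evidence, though not much, that it affects branching and remains weakly active. Such experiments need an additional reporter-only group, against which both toxin lines are measured.

The present cross involves no inactivated construct. The siblings express only the driver and reporter, so they already supply the undisturbed baseline, and the analysis can proceed with the two groups in hand.

Code the images so that the scorer does not know the genotypes. Tally branch points in the dendritic field and at the nerve terminal as separate measurements, since the two need not respond in the same direction. For each, subtract the sibling mean from the Kir2.1 mean and calculate a 95% confidence interval, treating each larva as one observation. These differences estimate the effect of channel expression and can be reported without adjustment.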